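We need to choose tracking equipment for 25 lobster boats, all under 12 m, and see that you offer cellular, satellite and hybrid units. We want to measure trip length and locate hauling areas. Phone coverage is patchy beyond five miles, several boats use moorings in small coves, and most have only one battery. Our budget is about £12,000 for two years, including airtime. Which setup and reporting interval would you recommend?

I'd choose cellular units that store positions out of coverage and upload them on return, recording every minute while the boat is moving. Trip length and hauling areas don't need live reporting, so patchy offshore coverage only delays the data. Hauling a short string can take just 10 to 15 minutes, which longer intervals easily miss. Uploading every 15 to 30 minutes when in range is plenty.

Your budget gives £480 per boat. As planning limits, I'd allow £200 for the unit and fitting, £8 a month for airtime and data access, and the remaining £2,200 across the fleet for two spares and repairs. I can't confirm current prices, so get a two-year quote including VAT and platform fees. Satellite reporting every minute is very unlikely to fit.

The coves matter more than the offshore gaps, because a boat may get no signal at its mooring. Specify a multi-network SIM, 4G and at least a month of storage, so it can upload whenever it passes through coverage. Hybrid is worth paying for only on boats that rarely get a signal or need live positions offshore. Satellite alone makes sense where there is no usable coverage at all.

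With single batteries, ask for sleep current of a few milliamps or less, wake on movement and a low-voltage cutoff, and fit a fused, waterproof installation. Check that rocking at the mooring doesn't keep the unit awake. Solar-powered units are a good alternative for open boats or those left idle for weeks, provided they can sustain one-minute logging in winter.

Before buying all 25, trial three for a month, including the worst cove, and have the skippers note departure, return and hauling times. Mark each mooring as its own small port so trips end correctly, and make sure you can export raw positions. If the units must also meet statutory vessel monitoring rules, check approval and reporting requirements before ordering.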